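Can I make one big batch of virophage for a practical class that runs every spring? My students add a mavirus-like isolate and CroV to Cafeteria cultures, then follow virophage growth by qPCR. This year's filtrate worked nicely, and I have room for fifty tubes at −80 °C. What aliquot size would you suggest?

The rise your students measure comes from infectious particles, and freezing reportedly inactivates them. Evidence is sparse, so test a spare tube, but bank carrier cells for the class.

Add CroV-free filtrate to Cafeteria that has no inducible virophages and give it a week to integrate. Clone the cells, identify carriers by qPCR, and cryopreserve those. Before each course, thaw a clone and induce it with CroV. The yield will probably be small, so filter it and grow it once more at low dose in unmodified cells with CroV. Try one vial well ahead of term.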